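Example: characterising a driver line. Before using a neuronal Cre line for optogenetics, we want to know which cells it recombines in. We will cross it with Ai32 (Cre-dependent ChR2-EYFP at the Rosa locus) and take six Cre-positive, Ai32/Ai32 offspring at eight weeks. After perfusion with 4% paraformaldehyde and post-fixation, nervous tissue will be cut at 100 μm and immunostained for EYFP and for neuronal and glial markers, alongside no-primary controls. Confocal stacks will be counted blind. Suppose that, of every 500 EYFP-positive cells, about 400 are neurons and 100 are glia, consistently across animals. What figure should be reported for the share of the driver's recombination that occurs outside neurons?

Ai32 places a floxed STOP cassette between a strong CAG promoter and ChR2-EYFP. Cre removes the cassette, but the block is not perfectly tight, and some ChR2-EYFP can be made without recombination. Two copies of the allele and antibody amplification make that low expression easier to detect. An EYFP-positive cell is therefore not necessarily a recombined cell.

The counts give 100/500, or 20%, but every animal here carries Cre. No-primary controls cannot reveal leak, because leaked protein is real antigen, and leak would also be consistent across animals. It could account for many of the glia, making the true share lower, or add neurons, making it higher.

Report only that 20% of EYFP-positive cells are glia. The share of recombination outside neurons cannot yet be given. Stain and image Cre-negative Ai32/Ai32 littermates identically, and compare labelled cell densities and intensities by region and cell type. If they are blank at the counting threshold, 20% stands. Otherwise, correct both counts for that background and recalculate.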